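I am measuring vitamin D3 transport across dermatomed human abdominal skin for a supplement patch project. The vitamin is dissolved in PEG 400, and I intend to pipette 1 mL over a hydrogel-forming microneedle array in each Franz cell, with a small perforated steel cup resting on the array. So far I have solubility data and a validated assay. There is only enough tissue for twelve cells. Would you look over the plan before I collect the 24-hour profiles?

A profile like this arises when the needles draw water from the skin and swell into a gel through which the vitamin can diffuse. PEG 400 barely swells such hydrogels. A loose cup may let the needles slip out while still dry, and that cell will read zero however good your formulation is.

Replace the cup with a rigid grid held by the cell clamp.

1. Attach the skin under a 0.5 mm steel ring, which leaves the array room to expand.
2. With dental wax beneath the skin, press the array in for 30 seconds.
3. Cover the ring and array with an open steel grid, add the donor chamber and clamp everything to the receiver.
4. Only then add your 1 mL and seal the donor.
5. Start sampling by 15 minutes, using enough receiver co-solvent for sink conditions, and include needle-free controls.

The evidence for this assembly is limited and comes from piglet skin. Pilot it on your tissue first, checking that the needles finish swollen and embedded and that methylene blue reveals every hole.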